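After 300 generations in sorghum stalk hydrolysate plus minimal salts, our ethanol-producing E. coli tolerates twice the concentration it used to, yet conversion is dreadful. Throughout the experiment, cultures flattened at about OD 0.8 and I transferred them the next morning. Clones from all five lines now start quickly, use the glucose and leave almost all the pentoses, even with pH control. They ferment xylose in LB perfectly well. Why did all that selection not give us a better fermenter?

Most likely, your cultures ran out of something before they needed the pentoses, so you selected for tolerance and a quick start on glucose alone. A constant plateau at OD 0.8 suggests a nutrient limit or, in poorly buffered flasks, acidification. Once growth stopped, pentose use earned no extra descendants. Since pH control doesn't help and xylose fermentation works in LB, nutrition is my first suspect.

Test a clone and the ancestor at controlled pH, measuring OD and sugars:

- Add 5 g/L yeast extract to the hydrolysate. If the pentoses go, try ammonium, phosphate and trace metals separately, or use corn steep liquor as a cheap fix.
- Try xylose in your minimal salts. Failure here points to the medium or a need for supplements on xylose. Success implicates hydrolysate inhibitors such as acetate, so try pH 7 or overliming.
- Try glucose plus xylose in LB. If xylose remains, glucose repression is contributing.

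Supplements alone may not rescue clones never selected for pentose use. Restart evolution from your tolerant populations, giving most lines 5 to 10 g/L yeast extract and diluting the hydrolysate if needed to reach the pentoses. Start passages at OD 0.1 or less, since dense inocula withstand inhibitors without adapting, and transfer only after most of the pentose has gone. Alternate with passages where xylose is the only sugar, ideally in glucose-depleted hydrolysate to maintain tolerance. Keep air limited so that growth depends on fermentation, and check ethanol yield every 50 generations or so.

The gains may not carry over to minimal salts, so screen clones from every line in production medium, ranking on residual pentose and ethanol before lag.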